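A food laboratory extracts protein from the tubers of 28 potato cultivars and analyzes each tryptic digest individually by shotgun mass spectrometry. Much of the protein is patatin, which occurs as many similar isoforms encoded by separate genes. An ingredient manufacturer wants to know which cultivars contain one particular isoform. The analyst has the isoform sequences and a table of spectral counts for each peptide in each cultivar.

Such tables arise from matching spectra to sequences, and cultivars lacking an isoform can still receive stray matches.

**Why not count unique peptides?** Background may supply several, so requiring two overcalls presence and requiring none misses absences.

**What should be compared?** Plot mean exclusive-peptide counts against coverage of the residues those peptides cover across all cultivars. Strong, nearly complete signal supports presence, while scattered traces suggest absence.

**Would this work with tandem mass tags?** No. In mixed batches, negatives can appear almost completely covered. Compare intensities with known negatives in that batch, and verify independently.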